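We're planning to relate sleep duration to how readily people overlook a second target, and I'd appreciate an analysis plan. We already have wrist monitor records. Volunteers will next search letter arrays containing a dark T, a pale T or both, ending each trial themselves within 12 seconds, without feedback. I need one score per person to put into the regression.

The usual approach is to tell volunteers there are one or two Ts and regress the resulting deficit on sleep, but that wording inflates the deficit. Certain that a T exists, people persevere until their first find. Lone pale Ts get detected more often, while finding both hardly changes. A relationship with sleep could then reflect persistence before the first click.

Fix this before collecting data. Say, "Arrays can contain zero, one or two Ts. Finish whenever you think none remain." Put in some arrays without Ts, permit blank responses, and check that the consent sheet makes no conflicting promise.

Using matched arrays, score each volunteer as P(dark alone) × P(pale alone) − P(both). During piloting, see whether unsuccessful single-T searches last much longer than successful ones, treating timeouts as 12 seconds. If so, rework the instructions and interface.

Then regress the score and each component on sleep. An association confined to the baseline does not demonstrate worse second-target detection. Quote your instructions when publishing, since any wording sets expectations and its influence is only roughly known.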